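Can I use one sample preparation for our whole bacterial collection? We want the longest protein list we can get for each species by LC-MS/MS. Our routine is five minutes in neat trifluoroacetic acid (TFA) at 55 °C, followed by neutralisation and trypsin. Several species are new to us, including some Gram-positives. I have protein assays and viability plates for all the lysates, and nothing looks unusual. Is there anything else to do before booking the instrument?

Yes, count peptides in each new species first. Dead cells and normal protein yields can accompany poor coverage. This TFA treatment suits *Bacillus*, yet in *Staphylococcus aureus* you may get only a third of the peptides that bead-beating gives. That estimate rests on narrow evidence and may vary by strain.

Split one culture between TFA and bead-beating in SDS or urea, with three preparations each. Inject equal peptide amounts under identical settings, and disable match-between-runs, which can hide losses. Keep TFA wherever depth is comparable. For *S. aureus*, start with bead-beating.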